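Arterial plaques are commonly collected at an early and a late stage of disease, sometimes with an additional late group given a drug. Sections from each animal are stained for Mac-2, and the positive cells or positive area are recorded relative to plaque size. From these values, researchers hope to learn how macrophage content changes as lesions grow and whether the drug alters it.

Begin with the cells in a section. Of its N macrophages, P carry detectable galectin-3, the protein that Mac-2 antibodies recognise, and the rest go unseen. Defining f = P/N gives N = P/f. For any two groups A and B, it follows that:

N(B)/N(A) = [P(B)/P(A)] × [f(A)/f(B)].

Reading Mac-2 as total content assumes that f cancels. Yet Mac-2 may label most macrophages in early plaques and only a minority in late ones, while statins and cholesterol withdrawal push the share back up. Advanced, untreated lesions therefore tend to be undercounted most, and a difference can vanish or reverse. Adding animals merely narrows the interval around the biased answer.

The procedure follows from these terms.

1. Since P cannot reveal N, measure the total with CD68, or RAM11 in rabbits. This is the decisive step.
2. Since f concerns individual cells, co-stain for galectin-3 with a nuclear counterstain, or use adjacent sections. Count the entire plaque in three to five sections per animal.
3. Estimate each animal's f as double-positive cells over all CD68-positive cells, and present it separately as phenotype.
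4. Compare f between groups and insert it into the equation with the Mac-2 ratio. Areas only approximate counts, so treat the answer as a check on the CD68 result.
5. Since smooth muscle cells can acquire CD68 and enter N, examine overlap with smooth muscle actin. They can lose actin too, so proving origin takes lineage tracing.
6. Since neither N nor f describes plaque structure, measure collagen, smooth muscle and necrotic core before judging stability.

Evidence on the size of f is thin and does not extend to other tissues, so measure it with your own antibody, threshold and arterial site. Where it proves high and similar across groups, Mac-2 may suffice. With Mac-2 alone, report Mac-2-positive area and say that the total remains undetermined.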